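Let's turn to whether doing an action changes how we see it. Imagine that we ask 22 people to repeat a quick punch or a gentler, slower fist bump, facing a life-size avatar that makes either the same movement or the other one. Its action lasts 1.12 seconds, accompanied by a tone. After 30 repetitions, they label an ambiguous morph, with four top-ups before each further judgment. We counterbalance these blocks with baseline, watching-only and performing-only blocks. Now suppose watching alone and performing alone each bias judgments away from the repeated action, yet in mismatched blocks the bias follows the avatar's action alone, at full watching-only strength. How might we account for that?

The natural account is that vision dominates. Moving can shift our perception when there is no action to watch, but when we see and act together, what we see determines the aftereffect.

We might wonder, though, whether participants drift into copying the avatar, so that the mismatch disappears. People do pick up something of a partner's timing and trajectory, but these shifts are usually small. To explain our result, an instructed quick punch would have to lose its identity as a punch, and a gentle bump likewise, across most participants and through 30 repetitions and the top-ups. These are simple, deliberate movements that are easy to keep distinct. With only slight imitation, the performed action would still oppose the seen one, and if their effects added, we would get a weaker bias than with watching alone. Instead, we get the full effect.

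We can therefore keep our first reading. In this task, performing an action can bias recognition on its own, but it contributes little once we are simultaneously watching someone else act.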